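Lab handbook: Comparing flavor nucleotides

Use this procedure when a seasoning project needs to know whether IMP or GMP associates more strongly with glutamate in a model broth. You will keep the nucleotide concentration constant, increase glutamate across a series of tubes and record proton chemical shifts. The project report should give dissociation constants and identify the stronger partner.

1. Fit every resolved, nonexchanging proton individually. AMP's protons can disagree enough to reverse amino acid binding rankings, so check these nucleotides too.
2. Where large, saturating shifts conflict, list their constants separately, since they might reflect different processes.
3. Where estimates match, or only small or near-linear shifts differ, fit one shared Kd, which favors stronger responses. Include the individual spread, because success with proteins and cyclodextrins doesn't establish accuracy here.
4. Remove each proton in turn to expose dependence on it. Accept only leads that exceed uncertainty and persist whenever a well-constrained curve remains.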